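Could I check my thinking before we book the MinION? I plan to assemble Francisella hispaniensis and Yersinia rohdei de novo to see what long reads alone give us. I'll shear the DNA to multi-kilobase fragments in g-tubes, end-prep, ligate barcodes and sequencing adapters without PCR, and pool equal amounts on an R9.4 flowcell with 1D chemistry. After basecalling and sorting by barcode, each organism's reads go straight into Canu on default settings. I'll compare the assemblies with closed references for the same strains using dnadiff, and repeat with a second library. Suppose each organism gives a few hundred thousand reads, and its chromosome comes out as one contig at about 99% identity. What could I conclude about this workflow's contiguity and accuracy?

Let's follow one DNA fragment from the g-tube. It is snapped to several kilobases, has its ends repaired, and waits on beads and in buffer, where it is chemically stable. It gains a barcode and an adapter, tethers to the membrane, and may wait hours before passing through a pore in tens of seconds. Its genomic sequence is unchanged throughout, but it arrives with foreign ends and its native methyl groups.

Could those ends be mistaken for genome? We have roughly 50 to 100 extra bases per end on a read of thousands. To spoil the assembly, they would have to survive into the consensus. But our fragment broke at essentially random positions, so the reads overlapping its ends carry true genomic sequence there. Canu's default correction and trimming remove such unsupported tails. With a few hundred thousand reads, we have very roughly a gigabase or more per organism, or hundreds-fold coverage of genomes of about 2 and 4 Mb. A remnant at a contig tip is possible, but 1% disagreement means tens of thousands of bases, which adapters cannot plausibly supply.

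Now our fragment is in the pore. Its homopolymers give a nearly flat signal, and its methylated bases can shift the current. Other copies of that locus behave alike, so some errors survive any depth. These probably explain much of the missing 1%, and they are a real part of the workflow we want to measure.

We could therefore conclude that this workflow gives chromosome-length contigs for these two strains at about 99% unpolished consensus identity, or roughly one error per hundred bases, probably mostly small indels. The same-strain references make that a fair measurement, and dnadiff's coverage and breakpoint figures will show whether each contig is complete and correctly ordered. We can book the MinION without adding an adapter-trimming step.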